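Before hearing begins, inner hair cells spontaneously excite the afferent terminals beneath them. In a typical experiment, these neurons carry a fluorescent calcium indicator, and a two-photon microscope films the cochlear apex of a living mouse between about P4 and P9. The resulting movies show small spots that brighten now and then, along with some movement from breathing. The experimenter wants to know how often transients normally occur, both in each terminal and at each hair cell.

Suppose a resting terminal supplies N photons per frame. A transient of fractional size a adds aN photons, while shot noise is about √N. The signal-to-noise ratio is therefore about a√N, and clearing a threshold of twice the noise requires a > 2/√N. Quartering the brightness doubles the smallest detectable event.

Ignoring false positives, observed rate = true rate × fraction detected. Dividing by the number of labelled terminals leaves that fraction untouched, and positive immunostaining does not show that N is adequate.

It follows that labelling comes first. Use Snap25-GCaMP6s, or Cre-dependent GCaMP6f with NeuroD1-Cre. Expect roughly tenfold fewer detections with neonatal AAV9-syn-jGCaMP8f, which suits only large contrasts between identically injected groups and gives lower bounds. Weak expression is the likely explanation, though the evidence is thin and does not separate it from indicator or mouse line.

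The remaining steps follow from the preparation. Rupture exaggerates supporting-cell calcium waves, so open the apical bone with the duct membranes intact. Events are sparse and commoner on the pillar side, so record both sides for at least five minutes. Breathing defocuses frames, so replace those to preserve timing, correct lateral drift and interpolate traces across the gaps.

Averaging reduces noise, so segment the mean image, using top-hat filtering and Voronoi-Otsu labelling. Assign terminals to the nearest hair cell, settling doubts by trace correlation. Compute ΔF/F0 = (F − F0)/F0, with F0 the baseline fluorescence. Keep peaks above twice the trace's standard deviation and wider than 200 ms at half maximum, then divide counts by duration. Because terminals on one hair cell share its drive, merge their peaks within one second for its pooled rate.

Expect around four visible terminals and one or two pooled transients per minute per cell. If rates fall several times lower, plot them against brightness and noise. Report active fractions among visible terminals with the duration. Even transgenics may miss events, and transients are not single spikes.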